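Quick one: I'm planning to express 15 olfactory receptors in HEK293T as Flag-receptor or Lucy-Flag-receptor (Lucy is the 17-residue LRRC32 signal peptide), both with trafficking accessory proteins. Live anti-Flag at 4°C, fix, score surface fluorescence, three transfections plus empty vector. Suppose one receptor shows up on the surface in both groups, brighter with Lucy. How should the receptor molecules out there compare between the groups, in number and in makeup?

Lucy acts at the start of the receptor's life. It directs the nascent chain to the ER translocon and is then removed by signal peptidase, leaving Flag at the extracellular N-terminus well before the receptor reaches the surface.

Could the extra brightness reflect better antibody binding instead of more receptor? Cleavage can leave Flag with a free N-terminus, whereas the ordinary construct has an initiator methionine ahead of it. That matters greatly for M1, which needs the free end, but little for M2 or a typical polyclonal. Uncleaved Lucy is also conceivable, but it is a natural cleavable signal peptide, and there is no particular reason to expect much to survive on surface molecules.

Assuming you aren't using M1, the Lucy group should have more receptor molecules on the surface, with essentially the same makeup. Both groups display Flag-receptor without Lucy, differing at most by the starting methionine or a junction residue or so. The staining alone won't tell you whether the increase comes from greater production or more efficient delivery.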